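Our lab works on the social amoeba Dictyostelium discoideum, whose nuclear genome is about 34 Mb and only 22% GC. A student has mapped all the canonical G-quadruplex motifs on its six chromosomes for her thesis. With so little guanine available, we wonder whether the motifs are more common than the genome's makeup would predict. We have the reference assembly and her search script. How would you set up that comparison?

Most people would begin with length × (GC/2)^12 or a shuffle of each chromosome. The formula can miss severalfold at low GC, and both approaches treat guanine as evenly distributed. If it is concentrated in kilobase-scale islands, chance motifs will be far more frequent than either predicts.

That concern comes from bacteria, and I cannot say how large it is in your amoeba, so look directly. Leaving out the motifs, count runs of three or more guanines in 200-bp bins extending 1 kb outward. Flanks denser than the genome average mean that chromosome-wide shuffling is inadequate.

For the test itself, have her randomize within successive 1-kb segments, retaining dinucleotides and segment order, and search both strands of 1,000 rebuilt genomes. Add one to the number that equal or beat the real count, and divide by 1,001 for p. Report counts and log2((real + 0.5)/(randomized mean + 0.5)).

Let this comparison determine the thesis claim. Then see whether it changes with 200-bp segments, which can hide genuine signal, or when repeated motifs count only once.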